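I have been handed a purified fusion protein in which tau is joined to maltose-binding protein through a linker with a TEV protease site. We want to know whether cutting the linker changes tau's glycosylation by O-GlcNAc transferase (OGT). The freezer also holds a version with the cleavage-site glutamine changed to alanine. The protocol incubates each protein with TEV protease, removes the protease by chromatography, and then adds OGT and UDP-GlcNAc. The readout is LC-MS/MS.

The standard move is to compare the cleavable protein with a cleavage-site mutant, and it has a flaw when one enzyme does both jobs. In HCF-1, OGT docks on the repeat that it cuts. Replacing the cleavage-site glutamate makes it bind more tightly, and nearby glycosylation drops, probably because the enzyme is held there. For that substrate I would block cleavage by disrupting docking and confirm by deleting the repeat.

Could that happen here? My linker is cut by TEV protease, which is gone before OGT arrives. OGT has no role in cutting it, so the substitution cannot leave OGT stalled at a site it would otherwise process. The mutant in the freezer is the right control, and I need no further constructs.

First, I will digest a little protein to check that I can detect a tau peptide containing a glycosylation site.

Second, I will treat both proteins with protease or buffer alone and put all four samples through the same cleanup. A gel should show cutting only in the protease-treated original, with no protease remaining.

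Third, I will match the molar tau concentrations and add equal amounts of OGT and UDP-GlcNAc. I will sample independent reactions at several times, since a late endpoint could conceal a difference in rate.

Fourth, I will quantify the same peptide in every sample. Each glycoform's fraction is its signal divided by the summed signal of all forms, counting the unmodified one.

Finally, I will compare those fractions against the spread between replicates. The two buffer-treated samples tell me whether the substitution matters by itself, and the treated mutant tells me whether protease exposure does. If these three agree and the cut sample differs, I will attribute the difference to cleavage. If all four agree, I will report no detectable effect.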